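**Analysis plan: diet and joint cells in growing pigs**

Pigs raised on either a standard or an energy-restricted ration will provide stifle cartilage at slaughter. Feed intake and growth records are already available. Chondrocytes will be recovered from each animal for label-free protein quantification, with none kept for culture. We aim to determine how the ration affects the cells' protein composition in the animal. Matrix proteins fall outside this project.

Cartilage will be fixed before any digestion, using 0.1% paraformaldehyde for 2 hours at 4°C on about 1.5 g of fragments, starting at the abattoir. Otherwise, living cells would adjust to the isolation conditions and could obscure the dietary effect. We will not depend on rapid processing with translation inhibitors, since cells would keep signaling and degrading unstable proteins. Histological 4% fixative is excluded because it may hamper digestion and extraction.

**Cell recovery.** After a PBS wash, fragments will receive 0.1% pronase for 1 hour, followed by 0.1% type I collagenase overnight with agitation, both at 37°C. The medium will be high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. Cells will be filtered through 100 µm mesh, pelleted at roughly 300 × g for 5 minutes, washed well in PBS, snap-frozen and held at −80°C.

**Measurement.** Pellets will be lysed in 5% SDS and 50 mM triethylammonium bicarbonate containing nuclease and protease inhibitors. Reduced, alkylated and acidified protein will undergo S-Trap digestion with 1:10 trypsin by weight for 2 hours at 47°C, followed by data-independent acquisition. Our benchmark is the roughly 7,000 proteins attainable from lightly fixed human chondrocytes.

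**Pilot.** Because transfer to pigs is unproven, we will first halve cartilage from several animals and fix either before or after digestion. Paired tests of log2 intensities will require a 1.5-fold difference and Benjamini-Hochberg adjusted P below 0.05. We expect prior fixation to retain BNIP3 and CDKN1C while keeping HMOX1, NOS2 and MMP3 much lower, judged at the protein level. Failure will prompt earlier fixation and finer mincing.

**Inference.** Rations will then be compared with multiple-testing correction, accounting for shared pens. Results will be treated as approximating the living joint, with particular caution for surface proteins exposed to proteases.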